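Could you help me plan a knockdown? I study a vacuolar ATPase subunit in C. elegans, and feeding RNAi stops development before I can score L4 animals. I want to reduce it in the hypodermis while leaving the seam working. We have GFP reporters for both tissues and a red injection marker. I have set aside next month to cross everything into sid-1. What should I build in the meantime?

Hold off on the crosses. Although the tissues touch and worm RNAi is systemic, a hypodermal hairpin can silence strongly without visibly affecting the seam, so begin in your existing strains.

Choose dpy-7syn1 as the driver, since native dpy-7 has weak activity in dividing seam cells. Follow it with an outron, the sense fragment, an intron spacer, the antisense fragment and the p10 3′UTR. Amplify a few hundred base pairs of exon free of BpiI and Esp3I sites. If the vector has one entry site per enzyme, with non-palindromic overhangs, a single Golden Gate reaction inserts both orientations.

Make a GFP version first. Fix the exposure for each reporter on siblings without the red marker, then score carriers as absent, reduced or unchanged. Expect a dim hypodermis and a bright seam, but confirm it, as support is limited and findings on spread differ between labs. You need sid-1 only if the seam dims. Recovery in that mutant indicates transport, while continued silencing suggests promoter leakage. Once the control passes, swap in your ATPase fragment.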